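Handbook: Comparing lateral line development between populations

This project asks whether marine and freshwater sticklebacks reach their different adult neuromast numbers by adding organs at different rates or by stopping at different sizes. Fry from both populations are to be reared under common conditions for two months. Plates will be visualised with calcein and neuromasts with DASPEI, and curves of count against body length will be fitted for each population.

Every point on these curves is a count of organs that took up dye. Restaining the same fry with DASPEI makes that labelling unreliable, which could mimic an early plateau. The evidence is informal and experience differs among labs, so step 4 is required.

1. Reserve individually housed fry from each population for plates. Stain them weekly with 0.2% calcein in zebrafish embryo medium for 10 minutes, because calcein can be repeated to reveal successive plates.
2. Select other fry covering the same lengths in both populations, so that the curves are comparable. Apply calcein, wait one to two days, and apply 0.025% DASPEI in embryo medium for 15 minutes.
3. Confirm that both structures can be scored in each segment, then retire these fish from staining, so that every count reflects a first exposure.
4. Restain a pilot group from each population throughout the two months. At each session, compare counts and brightness with stage-matched siblings receiving their first DASPEI. Match handling, anaesthesia and imaging to isolate staining history.
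5. If both groups fade, examine stage, handling and dye before proceeding. Otherwise, fit the population curves to the first-exposure counts.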